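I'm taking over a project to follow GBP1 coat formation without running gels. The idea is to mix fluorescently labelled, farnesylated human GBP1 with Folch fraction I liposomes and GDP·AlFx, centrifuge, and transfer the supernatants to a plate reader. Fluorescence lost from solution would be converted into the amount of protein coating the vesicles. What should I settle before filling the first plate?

Lost fluorescence still just means pelleting. Beside Folch, GBP1 mostly makes free polymers, which would leave the supernatant just as coats do. I'll start with brain polar lipid, which it coats. Other labs' outcomes vary, so I'll compare activated samples with that lipid, our Folch and no liposomes by negative-stain electron microscopy. A roughly 30 nm fringe around vesicles means coating, while 60 nm discs or stacks mean free polymers. I'll build the assay on a lipid that shows the fringe, with an activated liposome-free control on every plate.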